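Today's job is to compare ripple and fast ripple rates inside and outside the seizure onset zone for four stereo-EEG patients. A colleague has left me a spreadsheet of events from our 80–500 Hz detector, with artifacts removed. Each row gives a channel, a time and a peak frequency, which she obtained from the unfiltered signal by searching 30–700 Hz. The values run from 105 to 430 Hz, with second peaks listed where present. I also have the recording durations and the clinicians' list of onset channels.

These rows arise whenever a burst puts enough energy through the detection filter to cross a threshold. Short gamma bursts can do that too, and they end up called ripples if someone reads frequency from the filtered trace or starts looking at 80 Hz.

My colleague's frequencies came from raw data, with a search extending far past both filter edges. A 65 Hz event would have been entered as 65 Hz. Her lowest value is 105 Hz and her highest is 430 Hz, so everything in this sheet belongs in the band, and I can use the column as it stands.

I will sort the peaks at 250 Hz, calling those below it ripples and the rest fast ripples, and note events that have a peak in each class. Dividing each channel's counts by its recording time gives events per minute. Then I'll attach the onset labels and compare the two sets of channels within each patient, since channels from one person are not independent observations.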